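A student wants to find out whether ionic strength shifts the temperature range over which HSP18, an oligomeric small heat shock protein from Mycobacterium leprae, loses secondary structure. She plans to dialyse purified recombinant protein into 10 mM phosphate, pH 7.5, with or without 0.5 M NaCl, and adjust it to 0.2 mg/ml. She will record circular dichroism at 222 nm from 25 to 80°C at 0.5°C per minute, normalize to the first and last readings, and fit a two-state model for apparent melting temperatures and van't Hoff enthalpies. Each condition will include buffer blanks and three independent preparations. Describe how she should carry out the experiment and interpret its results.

Two-state analysis was developed for small monomers that unfold reversibly between clear baselines. HSP18 is a beta-rich oligomer that may dissociate or unfold in stages. Hidden intermediates would undermine a thermodynamic interpretation, but matter little for locating secondary-structure loss unless they visibly split the transition.

Aggregation matters more, because salt could promote precipitation that mimics unfolding. She can recognize this from detector voltage, turbidity and spectra after cooling. Endpoint normalization also assumes that melting finishes by 80°C, so she should inspect raw ellipticity and extend the scan if there is no plateau.

She can proceed as planned, adjusting pH after adding salt, measuring concentration after dialysis, and using the dialysates as blanks. A stoppered 1 mm cell keeps chloride absorption manageable at 222 nm. She should compare starting spectra, heat both conditions identically, fit sloping baselines, and cool and rescan. A reproducibly higher apparent midpoint in NaCl means that salt delays secondary-structure loss, a lower one means that it promotes it, and matching curves mean no detectable shift. If melting is irreversible, the midpoints remain comparisons at this concentration and heating rate, while the van't Hoff enthalpies describe only the steepness of the transition.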